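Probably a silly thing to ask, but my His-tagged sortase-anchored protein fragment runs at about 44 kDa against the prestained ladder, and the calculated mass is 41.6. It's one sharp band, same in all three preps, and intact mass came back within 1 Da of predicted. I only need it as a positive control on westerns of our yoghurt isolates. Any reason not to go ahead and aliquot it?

No, go ahead and aliquot it. A difference of about 6% is ordinary for SDS-PAGE, since prestained ladders are approximate and bacterial surface proteins often run a little slowly. The intact mass settles it.

Freeze single-use aliquots at minus 80 °C, including some ready diluted in sample buffer, and try roughly 5, 20 and 50 ng on the first blot to find a load that won't swamp neighbouring lanes. The native protein in your isolates may run higher or as a smear, because it is longer and can carry cell wall fragments, so it needn't line up with your control.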